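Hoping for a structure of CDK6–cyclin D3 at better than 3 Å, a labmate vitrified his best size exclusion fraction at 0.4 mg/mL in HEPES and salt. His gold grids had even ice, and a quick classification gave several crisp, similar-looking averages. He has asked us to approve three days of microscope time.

Approval should wait. Those similar averages suggest preferred orientation, which would smear the map and which tilting only partly repairs. He should keep the protein concentration and freeze again with 200 µM of the cyclin B1-like additive peptide, a lysine-rich 21-mer. This can bring such complexes to about 2.3 Å, although experience with it is limited. Have him refine at least 500 movies in 3D from both treated and untreated grids, comparing viewing angles and directional resolution. Grant the time once coverage is broad and the density shows no streaking.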